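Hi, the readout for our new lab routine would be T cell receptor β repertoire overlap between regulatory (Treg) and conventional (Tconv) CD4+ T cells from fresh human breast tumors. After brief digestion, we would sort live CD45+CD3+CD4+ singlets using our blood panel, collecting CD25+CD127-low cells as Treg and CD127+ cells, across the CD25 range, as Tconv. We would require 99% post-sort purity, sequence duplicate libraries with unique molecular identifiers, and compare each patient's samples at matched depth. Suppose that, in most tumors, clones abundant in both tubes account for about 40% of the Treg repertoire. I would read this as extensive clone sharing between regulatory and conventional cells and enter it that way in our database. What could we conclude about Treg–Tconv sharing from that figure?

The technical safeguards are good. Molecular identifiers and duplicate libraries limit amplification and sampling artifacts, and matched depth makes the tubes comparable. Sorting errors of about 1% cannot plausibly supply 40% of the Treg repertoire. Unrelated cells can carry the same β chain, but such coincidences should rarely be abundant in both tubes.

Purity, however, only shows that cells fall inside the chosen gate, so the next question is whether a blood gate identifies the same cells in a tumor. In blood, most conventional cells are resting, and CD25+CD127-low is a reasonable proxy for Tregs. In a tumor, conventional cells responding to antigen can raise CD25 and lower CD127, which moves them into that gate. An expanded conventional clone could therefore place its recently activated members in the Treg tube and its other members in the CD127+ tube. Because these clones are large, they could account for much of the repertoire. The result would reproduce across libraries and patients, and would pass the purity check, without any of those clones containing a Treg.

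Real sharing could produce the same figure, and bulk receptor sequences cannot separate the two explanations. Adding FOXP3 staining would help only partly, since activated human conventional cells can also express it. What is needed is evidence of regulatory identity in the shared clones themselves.

The conventional label needs the same scrutiny, because it rests entirely on CD127. With no upper limit on CD25, that tube takes in every CD25+CD127+ cell. Should regulatory cells in a tumor retain some CD127, the sort would split their clones between the tubes, and the analysis would score them as shared across lineages.

How much this matters had to be measured experimentally and cannot be calculated from the panel. In breast tumors, these double-positive cells can carry an activated Treg-like program, including FOXP3, CCR8 and LAYN, and account for much of the clonal overlap with Tregs. Support is still limited, and the idea that they are conventional cells undergoing conversion is unproven. Pooling them with CD25-negative cells could nevertheless inflate the figure substantially.

The 40% should therefore not enter the database as Treg–Tconv sharing. I would give CD25+CD127+ cells their own tube, define Tconv as CD25-negative at any CD127 level, and report the Treg repertoire's overlap with each separately. In a few initial tumors, single-cell expression linked to receptor sequence should verify what each gate contains. Only overlap with cells confirmed as conventional would support the proposed reading.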